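A pull-down assay is meant to show whether two proteins stick together. But a fragment of the protein Alix holds its partner Gag at two sites, so it passes even with one broken. Any test that is satisfied by either of two mechanisms can't tell you which is working.

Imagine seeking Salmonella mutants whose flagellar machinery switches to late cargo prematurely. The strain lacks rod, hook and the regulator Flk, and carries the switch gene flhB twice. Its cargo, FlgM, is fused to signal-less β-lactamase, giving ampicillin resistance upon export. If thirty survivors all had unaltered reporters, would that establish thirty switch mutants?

Survival is another pass-or-fail test, and when its likeliest cause is eliminated, less familiar ones account for the passes. Doubling flhB hides the usual mutants, much as mutation removes one Alix contact. Any other exit from the cytoplasm serves as the second contact, so thirty is probably an overcount.

About half could be secY (prl) mutants, which let the cell's general Sec channel export the reporter with its sequence untouched. Even the flagellar survivors may simply have partly defective pores, allowing the ruler protein FliK to trigger switching with no structure to measure. To separate them, delete the pore gene fliP in each. Examine secY in those that remain resistant, and sequence fliQ, fliP and fliR in the original stocks of those that don't.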